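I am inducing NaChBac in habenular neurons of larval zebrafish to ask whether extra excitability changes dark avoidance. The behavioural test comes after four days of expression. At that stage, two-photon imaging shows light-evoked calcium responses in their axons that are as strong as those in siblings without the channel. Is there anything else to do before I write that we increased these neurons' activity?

Yes, measure firing on day four. After days of expression, axonal and dendritic calcium can look normal although spiking is nearly gone. That is known from fly Kenyon cells, so check your fish directly.

Patch about ten somata per group, including identically induced channel-free siblings. From −60 mV, inject increasing one-second currents and count fast spikes, excluding plateaus over 100 ms. More spikes at equal current support your claim, while fewer mean suppression.

If patching is impossible, image cell bodies and average ΔF/F across all of them, including non-responders.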